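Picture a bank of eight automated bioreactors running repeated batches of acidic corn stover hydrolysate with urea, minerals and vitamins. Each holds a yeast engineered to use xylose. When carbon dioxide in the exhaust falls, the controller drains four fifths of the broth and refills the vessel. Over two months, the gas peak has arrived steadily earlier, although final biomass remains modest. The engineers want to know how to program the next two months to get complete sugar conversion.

Ask yourselves what that controller rewards. Falling gas output tells you that metabolism has slowed, which can happen with all the xylose still there. Hexoses go first, acetate next and xylose last. If underfed cells quit early, every cycle favours quick starters, and using xylose earns nothing. Automation shares this weakness with a shake flask.

So sample the drained broth. If xylose remains, put most vessels, say six, on 10 g/L yeast extract, and let them grow dense and finish the xylose before draining. Then fix the carryover. Keeping a fifth of the broth lets cells withstand inhibitors through sheer numbers. Dilute to OD600 0.1 or below, and raise the hydrolysate strength whenever lag and final biomass stop improving.

You may object that no factory will buy that extract. It may never need to, because some cells evolved this way go on consuming xylose with urea and minerals. Others do not, so finish by screening isolates from all eight vessels in strong factory medium, judging residual xylose and biomass ahead of lag. Support for this is still thin, so watch your two unenriched vessels as a check.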